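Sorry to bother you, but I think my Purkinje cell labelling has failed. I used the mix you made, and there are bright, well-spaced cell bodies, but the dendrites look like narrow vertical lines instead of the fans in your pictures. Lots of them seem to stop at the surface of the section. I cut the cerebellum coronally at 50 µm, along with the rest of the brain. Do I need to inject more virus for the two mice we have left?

Your labelling sounds as though it has worked, and you don't need more virus. The problem is almost certainly the cutting plane. Purkinje dendritic trees are flat fans lying roughly in the parasagittal plane, so a coronal section shows them edge on, as narrow vertical lines. Each fan is around 150 to 250 µm across, so a 50 µm coronal slice also cuts through it, which is why the dendrites stop at the surface. Bright, well-spaced cell bodies are exactly what you want, and more virus would risk overlapping trees.

For the remaining two mice, keep the mix, volume and waiting time the same, and change the sectioning:

- Separate the cerebellum after fixation, so you can still cut the rest of the brain coronally.
- Split it near the midline, avoiding the injection site, and glue the cut face down to get sagittal sections.
- Cut at about 100 µm, ideally on a vibratome, to catch more complete trees. If you only have a cryostat, 60 to 80 µm floating sections are a reasonable alternative.
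- Keep the sections in order, and mount them with a spacer so the coverslip doesn't squash them.

The vermis is the easiest place to get the plane right. In the hemispheres the folia curve away, so angle the block to cut perpendicular to the long axis of the injected folium. Check your first few labelled sections under fluorescence before cutting the rest. If the fans look narrow or run out of the section, adjust the angle.

You can confirm this today by taking a confocal stack through one of your existing cells and rotating it 90 degrees around the axis running from the soma to the pia. You should see a slice of the fan, with straight edges at the section surfaces. Any uncut cerebellum can be turned and cut sagittally, and your coronal sections are still useful for mapping where the virus spread.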